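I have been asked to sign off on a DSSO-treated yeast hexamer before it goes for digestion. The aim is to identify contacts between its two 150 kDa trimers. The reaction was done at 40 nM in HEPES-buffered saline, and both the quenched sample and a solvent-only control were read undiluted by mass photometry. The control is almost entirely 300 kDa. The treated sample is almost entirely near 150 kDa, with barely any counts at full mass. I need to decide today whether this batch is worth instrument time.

My first reading is that the hexamer has fallen apart. Is there any reason to distrust that?

There would be if the evidence were a new band on a native gel. A loosely associated complex can survive DSSO in the tube and then split as it migrates. In that case I would compare treated and untreated material by size-exclusion chromatography before throwing anything away.

These masses, however, were measured in the reaction buffer at the working concentration. The protein met neither a gel nor a dilution step, and the control stayed whole under identical handling. Electrophoresis cannot have produced these trimers, and a column would only ask a question that has already been answered.

I will therefore take the result at face value. With so little hexamer in such a dilute sample, there is no useful intact fraction to rescue, and a digest would mostly describe free trimers. I am rejecting the batch. Next I will try lower DSSO concentrations on fresh protein and check each reaction by the same measurement.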